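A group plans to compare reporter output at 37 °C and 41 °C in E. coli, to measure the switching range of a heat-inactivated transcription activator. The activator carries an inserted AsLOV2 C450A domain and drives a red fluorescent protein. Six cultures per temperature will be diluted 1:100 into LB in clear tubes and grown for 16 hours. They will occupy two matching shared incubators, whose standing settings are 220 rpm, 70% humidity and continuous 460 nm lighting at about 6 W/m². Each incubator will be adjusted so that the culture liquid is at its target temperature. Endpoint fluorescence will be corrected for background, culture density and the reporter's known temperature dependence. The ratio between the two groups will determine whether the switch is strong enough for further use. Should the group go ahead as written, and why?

The comparison assumes that temperature alone determines how much activator remains functional. Liquid temperatures are controlled, the incubators match, six cultures provide reasonable replication, and background, density and the reporter's temperature dependence are corrected. A 16-hour endpoint includes stationary phase, but is acceptable for a practical screen.

That leaves the lighting, since 460 nm lies within the absorption band of the LOV domain's flavin. C450A is customarily treated as locked in the dark state because it lacks the cysteine that forms the normal photoadduct. However, it still binds flavin and absorbs blue light. Without that cysteine to quench the excited flavin, LOV domains can generate singlet oxygen, or be photoreduced to a semiquinone that can alter their conformation. Either process could change the activity of the attached activator.

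The illumination is modest but prolonged: 6 W/m² × 16 h × 3,600 s/h is about 346 kJ/m². Clear tubes admit it, and shaking supplies oxygen. LB and growing cells provide some shading, but mixing repeatedly brings cells to the illuminated surface. Fresh synthesis may replace damaged protein during growth, although less so afterwards. An effect is therefore a credible risk, though its size is unknown.

Equal lighting would cancel from the ratio only if it changed output by the same factor at both temperatures. That cannot be assumed for a protein designed to be marginally stable. Light could weaken the active form at 37 °C and compress the range, or promote inactivation at 41 °C and exaggerate it. Neither replication nor the planned corrections would reveal this, and the ratio decides whether the switch is kept.

The group should go ahead with one change: grow both sets in darkness, using foil around the tubes with gas exchange preserved, and set the liquid temperatures with the foil in place. Output is expected to be lower at 41 °C. Whether the lamps would have distorted it substantially is uncertain, but the dark ratio can be attributed to temperature with much greater confidence.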